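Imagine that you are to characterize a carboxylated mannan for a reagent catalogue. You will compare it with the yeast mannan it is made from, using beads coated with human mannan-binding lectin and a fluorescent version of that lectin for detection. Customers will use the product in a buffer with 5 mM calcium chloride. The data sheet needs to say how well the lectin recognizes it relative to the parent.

Question 1. Why is one side-by-side run incomplete?

It misses the dependence on buffer. Carboxylated mannan signals less than its parent, and 30 or 100 mM calcium chloride shrinks the shortfall seen at 5 mM without erasing it. The parent's signal is unaffected.

Question 2. What should you run?

Measure both at 5, 30 and 100 mM, with blanks for each and the same calcium during capture, washing and detection. Titrate from 100 to 0.78 ng/mL, continuing down if needed, because saturation can disguise a change. If the gap moves, try 5 mM calcium plus 75 mM extra sodium chloride. This matches the 30 mM buffer's ionic strength, so equal recovery points to salt in general.

Question 3. Should the data sheet feature the most favourable result?

No. Why calcium helps is unknown, and you cannot assume that the high-calcium reading is truer. The loss at 5 mM should be treated as weaker binding in the customers' buffer. Print the whole series, call a changing difference buffer-dependent, and headline the 5 mM value.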